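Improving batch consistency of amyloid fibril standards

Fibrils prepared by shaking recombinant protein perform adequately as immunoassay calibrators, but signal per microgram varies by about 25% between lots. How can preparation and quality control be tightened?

I would switch to seeded growth from one master stock, standardize fragmentation, and assign each lot a value against a reference. The likeliest source of variation is fibril length and clumping, which change the accessible epitope per microgram, followed by incomplete conversion and differing polymorphs.

To find which dominates, remeasure the pelletable protein in your existing lots, sonicate them identically and run them on one plate. Convergence after correcting for mass implicates conversion, and convergence after sonication implicates size. A remaining gap suggests structure or chemical modification.

Start each preparation with monomer freshly isolated by SEC and checked by intact mass. Fix the concentration, buffer, vessel, fill volume, temperature and agitation, and add about 5% sonicated seed by mass. Always return to the master seed, since serial passage can shift the polymorph. Harvest when soluble protein stops falling, pellet at about 100,000 g for 30 to 60 minutes, and wash.

Sonicate at fixed volume and temperature, preferably in a cooled cup horn, to a measured length such as 50 to 100 nm. Determine concentration by A280 after dissociation in 6 M guanidine hydrochloride, because intact fibrils scatter light. Amino acid analysis is better for the reference lot or weakly absorbing proteins.

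Reasonable starting release criteria are over 90% conversion, consistent morphology and length by TEM or AFM, and parallel dilution curves with potency within 10 to 15% of the reference across three runs. DLS is a useful quick size check, but ThT is too dependent on polymorph to measure mass. Include repeat aliquots of one lot to see how much variation comes from the assay itself.

Store single-use aliquots in low-binding tubes, usually at −80 °C after confirming freeze-thaw recovery. Mix while dispensing, and dilute in buffer with carrier protein to limit adsorption.

If lots still differ but dilute in parallel, label them in reference-equivalent units. Where demand is modest, one large pooled lot is simpler still.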